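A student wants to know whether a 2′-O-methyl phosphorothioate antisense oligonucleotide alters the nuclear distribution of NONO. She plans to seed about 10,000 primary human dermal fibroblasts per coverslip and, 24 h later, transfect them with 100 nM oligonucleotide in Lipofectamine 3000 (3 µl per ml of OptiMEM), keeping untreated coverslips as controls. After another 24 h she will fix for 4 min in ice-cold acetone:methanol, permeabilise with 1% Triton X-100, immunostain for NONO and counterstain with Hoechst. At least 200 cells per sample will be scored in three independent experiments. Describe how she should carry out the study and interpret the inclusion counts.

NONO is normally spread through the nucleoplasm, with small paraspeckle foci. Phosphorothioate backbones bind NONO and related proteins avidly, and lipid transfection at 100 nM delivers ample oligonucleotide to the nucleus, so recruitment into conspicuous inclusions is a reasonable expectation.

Untreated coverslips lack both oligonucleotide and lipid, which raises the question of whether Lipofectamine itself could make NONO clump. Cationic lipids can stress primary cells, and stress can enlarge paraspeckles or move NONO to nucleolar caps. To change the conclusion, however, the lipid would have to produce large, bright inclusions in a substantial share of otherwise healthy nuclei. That is unlikely at 3 µl per ml, an ordinary dose. The lipid acts mainly at cell and endosomal membranes, whereas the oligonucleotide accumulates in the nucleus and binds the protein directly. A reagent-only coverslip is a cheap confirmation and should resemble the untreated one.

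Acetone:methanol followed by Triton could also extract some diffuse NONO and make foci more prominent. Both groups receive the same processing, so this is unlikely to create a large difference, provided normal paraspeckles are not scored as inclusions.

She can therefore proceed as planned, imaging all samples at the same settings and defining an inclusion beforehand as a Hoechst-bounded NONO body clearly larger and brighter than the foci in untreated cells. Mitotic cells and condensed or fragmented nuclei should be excluded, with any cell loss noted. For each experiment, she should record the percentage of nuclei with inclusions and the number per positive nucleus, then compare the three paired results. The likeliest outcome is few or no inclusions in controls and a clear increase after transfection. This would show that the delivered oligonucleotide redistributes NONO, most probably through its phosphorothioate chemistry, without implying any effect specific to its antisense target.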